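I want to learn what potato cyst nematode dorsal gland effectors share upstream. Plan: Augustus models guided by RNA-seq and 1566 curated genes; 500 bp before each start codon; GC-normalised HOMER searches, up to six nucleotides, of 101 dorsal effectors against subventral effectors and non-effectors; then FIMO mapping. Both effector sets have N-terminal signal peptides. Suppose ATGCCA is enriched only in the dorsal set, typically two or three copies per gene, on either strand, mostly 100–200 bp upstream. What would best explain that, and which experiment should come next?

Because ATGCCA contains ATG, it could mark true start codons that the gene models missed. That would give roughly one sense-strand copy per affected gene, however, not two or three on either strand. The subventral genes also share the annotation method and signal peptides, yet lack the enrichment. Repeated, orientation-independent sites clustered near a gene are typical of transcription factor binding.

The best explanation is therefore a promoter element for dorsal gland expression. Since cyst nematodes are hard to transform, the practical next experiment is in situ hybridisation of untested secreted-protein genes carrying several copies, alongside motif-free controls, to see whether the motif predicts dorsal gland expression.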